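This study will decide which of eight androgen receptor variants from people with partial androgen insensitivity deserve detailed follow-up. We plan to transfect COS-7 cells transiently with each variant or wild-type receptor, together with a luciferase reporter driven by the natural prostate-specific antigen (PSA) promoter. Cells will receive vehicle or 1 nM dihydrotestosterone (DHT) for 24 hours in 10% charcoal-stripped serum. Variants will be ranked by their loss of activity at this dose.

The ranking requires a clear wild-type response. In COS-7 cells under these conditions, wild-type receptor induces the PSA reporter strongly at 10 nM DHT but barely at 1 nM, leaving almost no activity for a variant to lose. Our primary reporter will therefore be GRE2-TATA-Luc, which carries two hormone response elements and gives roughly 25-fold induction at 1 nM in this system.

Because results differ between laboratories, we will first run both reporters with wild-type receptor, using vehicle and 0.1, 1 and 10 nM DHT. We will inspect vehicle signals for high background and proceed with a reporter that responds well at 1 nM.

Each signal will be divided by receptor protein level and expressed relative to vehicle-treated wild type. Each variant will then be compared with wild type at the same dose.

Leading candidates will be retested on the PSA reporter at 0, 1 and 10 nM, since a gain on one construct can be a loss on the other. We will report reversals as reporter-dependent and follow up consistent losses first.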